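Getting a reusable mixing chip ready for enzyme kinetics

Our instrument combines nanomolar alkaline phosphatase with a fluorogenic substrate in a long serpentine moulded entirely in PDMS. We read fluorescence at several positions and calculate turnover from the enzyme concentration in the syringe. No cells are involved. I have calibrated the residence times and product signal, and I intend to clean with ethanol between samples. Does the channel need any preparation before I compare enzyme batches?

**Best answer:** Yes. Enzyme that sticks to PDMS leaves the stream and may keep reacting on the wall, so the syringe concentration no longer describes your reaction. Block the surface with the phosphorylcholine copolymer Lipidure-CM5206, and deliver it in a chloroform-rich solvent.

That last choice matters most. A plain ethanol solution looks kinder to the chip, yet it may give practically no reduction in adsorption. The likely reason is that the chains need swollen PDMS to lodge in. When applied with chloroform, the coating keeps working after ethanol washes and even heat sterilisation.

1. Plasma bond the chip first, and take it out of any acrylic or polystyrene holder, which chloroform would damage.
2. Under a fume hood, combine 2 mL absolute ethanol, 18 mL chloroform and 143 mg polymer. This gives 0.5 wt% in a 1:9 mixture (28.4 g × 0.005/0.995).
3. Practise on a reject chip, beginning with brief contact and inspecting for deformation or a lifted bond.
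4. Using that timing, load and clear the serpentine through glass and PTFE fittings.
5. Let it shrink back fully and reach a stable weight. Airing overnight before vacuum drying is a sensible first guess.
6. Sterilise if your work requires it, and wash through with assay buffer.

For quality control, set up three equal channels, leaving one bare and coating one from each solvent. Flow about 0.2 mg/mL FITC-BSA in culture medium for three hours, follow with water, and record confocal wall intensities without changing settings. Compute (coated − background)/(bare − background). Anticipate a value near 1 for ethanol alone and a distinctly smaller one for the mixture.

There is little evidence beyond albumin with this grade, and 1:9 may not be the optimum. Before reporting turnover numbers, run your working enzyme dilution through without substrate and compare inlet and outlet activity. Repeat these checks once the chip has been cleaned a few times.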